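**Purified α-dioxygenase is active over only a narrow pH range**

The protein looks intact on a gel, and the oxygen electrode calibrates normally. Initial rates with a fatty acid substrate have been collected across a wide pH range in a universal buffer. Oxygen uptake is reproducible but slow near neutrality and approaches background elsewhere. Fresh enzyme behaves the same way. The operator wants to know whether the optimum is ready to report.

**Likely cause.** An ingredient of the buffer may be inhibiting the enzyme. Phosphate, PIPES, HEPES and MOPS are the first suspects. A mixture carries its inhibitor through the entire series, and the effect can depend on protonation, so plotting percent activity may leave a false peak intact.

**Remedy.** Rebuild the profile with individual 0.1 M buffers titrated at assay temperature. Cover pH 6 with acetate, pH 7–9 with Tris–HCl and pH 9–10 with glycine–NaOH. Include 2 mM myristic acid and 1% (v/v) Triton X-100 throughout, and verify pH at both ends of each run. Assay the old mixture alongside Tris at pH 7, and Tris alongside glycine at pH 9. A difference within either pair points to the buffer and must not be averaged out.

**Before reporting.** Accept a sharp optimum only when a second buffer reproduces it. Sensitivity is documented for few enzymes, and the mixture remains usable if it matches single-buffer rates across the range. Low rates in acid may partly reflect poor fatty acid solubility.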